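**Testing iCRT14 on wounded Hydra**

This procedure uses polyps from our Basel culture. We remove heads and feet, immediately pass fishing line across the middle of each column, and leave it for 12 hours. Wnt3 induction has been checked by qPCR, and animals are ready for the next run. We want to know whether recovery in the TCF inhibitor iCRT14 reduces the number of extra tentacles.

The culture is Basel, which forms ectopic heads after this injury. Strain becomes an obstacle with AEP, which induces Wnt genes without making such heads and leaves an inhibitor nothing to reduce. That does not apply here, so proceed with the ordinary comparison against vehicle.

1. Wound the animals as described, because amputation removes inhibition and the line prolongs injury. Make no further cut, since removing the oral half is needed only for aboral heads after lengthwise threading.
2. Assign them randomly to recover in 5 µM iCRT14 or 0.05% DMSO, so that differences in handling do not favor either group. The vehicle group also serves as the positive control.
3. Impale some intact polyps as the routine negative control, because their organizers should prevent extra heads.
4. Count ectopic tentacles per animal in coded dishes four days after injury. Counting tentacles captures partial responses as well as complete heads.
5. Compare the groups directly. With controls behaving normally, fewer tentacles in healthy treated animals supports a requirement for TCF.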